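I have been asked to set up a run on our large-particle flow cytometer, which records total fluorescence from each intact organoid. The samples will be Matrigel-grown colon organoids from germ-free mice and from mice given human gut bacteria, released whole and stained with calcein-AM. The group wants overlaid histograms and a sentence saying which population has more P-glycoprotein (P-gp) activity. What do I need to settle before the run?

I should label the histograms as calcein fluorescence per organoid and make no pump ranking from them. Measuring many organoids will sharpen the distributions, but each event still combines dye loading, esterase cleavage and efflux. Also, organoids grown this way usually have P-gp facing a sealed lumen. That lumen goes through the laser with the cells, so harder pumping need not lower the signal.

Microscopy gives me good reason for care. Colon organoids from mice with human gut microbes look brighter than their germ-free counterparts, normally a sign of less P-gp activity, while the colon tissue itself has more P-gp. I can't turn that around and claim greater efflux, because the tissue difference may not last in culture.

I'll split each sample, give half a saturating dose of a selective P-gp inhibitor, and keep the detector settings fixed. Then I'll compare the separation between groups in the two conditions. If they remain apart under inhibition, something other than P-gp contributes.

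My sentence for the histograms will describe any shift, explain that it cannot distinguish hydrolysis from efflux, and call the P-gp difference undetermined.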